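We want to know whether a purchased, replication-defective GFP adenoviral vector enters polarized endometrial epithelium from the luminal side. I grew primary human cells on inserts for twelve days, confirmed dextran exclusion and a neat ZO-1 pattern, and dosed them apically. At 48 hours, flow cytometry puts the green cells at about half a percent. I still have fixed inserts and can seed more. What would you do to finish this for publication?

A signal this small can arise in three ways. The vector may enter polarized cells that stay put, polarized cells that are later expelled, or unpolarized cells already perched on the sheet. Perched cells can display receptors normally hidden basolaterally, and they leave dextran and ZO-1 results looking normal. Flow cytometry pools all three.

Stain your fixed inserts for nuclei, ZO-1 and E-cadherin, and mount them with spacers. Image preselected fields from the membrane to above the highest cell, at most 1 µm per slice. Trace the sheet with GFP hidden, then examine each green cell in XZ and YZ. It is integrated if its nucleus lies among its neighbors' and it shares their junctional belt. Express these as a percentage of all integrated cells, aiming for 100 positives, and list overlying and doubtful cells apart.

Use the new inserts for undosed controls, earlier fixation and apical washes. Extra overlying cells after dosing, shed green cells, and positives appearing first within the sheet would suggest extrusion, meaning that your integrated count understates entry.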